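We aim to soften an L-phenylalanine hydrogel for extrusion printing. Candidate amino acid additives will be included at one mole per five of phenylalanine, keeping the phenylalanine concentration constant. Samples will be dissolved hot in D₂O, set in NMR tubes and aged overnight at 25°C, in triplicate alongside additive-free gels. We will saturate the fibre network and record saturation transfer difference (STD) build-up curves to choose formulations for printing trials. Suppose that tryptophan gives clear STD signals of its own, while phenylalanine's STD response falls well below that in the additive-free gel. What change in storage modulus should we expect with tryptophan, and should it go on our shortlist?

An STD signal comes from dissolved molecules that have touched the saturated network and returned to solution before the saturation relaxes. Its size depends on accessible fibre surface, exchange rate, relaxation and the size of the free pool. Storage modulus depends instead on how much fibre exists, how stiff it is and how it is connected.

Tryptophan's own signals therefore indicate reversible contact with the fibres, provided the irradiation does not excite it directly. They do not establish that this contact weakens anything. Matched ageing and triplicate controls make preparation scatter an unlikely explanation for the large fall in phenylalanine's response, and the shared solvent excludes D₂O as its cause.

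Several physical changes could nevertheless produce that fall. Tryptophan might disrupt assembly, leaving less fibre and more dissolved phenylalanine, which would probably soften the gel. Holding total phenylalanine constant does not fix that partition. Alternatively, it might stabilise the fibres so that phenylalanine exchanges more slowly, or promote thicker bundles with less exposed surface, either of which could accompany stiffening. It might also simply displace phenylalanine from surface sites while leaving the load-bearing network unchanged. One mole per five is ample for that, because only a fraction of the assembled phenylalanine lies at a surface.

All three cases can give clear tryptophan signals alongside weaker phenylalanine STD. Initial build-up slopes reduce the influence of relaxation, and ordinary proton integrals can reveal a larger dissolved pool, but neither reports the junctions that carry stress.

The result thus predicts neither the direction nor the size of a modulus change, and shortlisting on it risks selecting a gel that is as stiff as the original or stiffer. Tryptophan merits an oscillatory rheology comparison with the additive-free gel, identically aged in the solvent intended for printing. It should join the printing shortlist only if that shows a lower storage modulus with recovery after shear.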